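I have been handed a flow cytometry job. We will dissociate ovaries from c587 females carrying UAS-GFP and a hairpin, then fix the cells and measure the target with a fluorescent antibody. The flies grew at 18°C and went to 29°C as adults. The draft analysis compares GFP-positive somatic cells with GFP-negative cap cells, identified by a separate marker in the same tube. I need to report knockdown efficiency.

I cannot treat that negative gate as untouched. Gal4 may make enough hairpin without detectable GFP, whichever instrument reads it. Even on this schedule, I should expect c587 to deplete cap cells as well as escort and early follicle cells. A lowered denominator would make the knockdown look too weak.

I will run matched flies lacking the hairpin, gate on Gal4-independent markers, and divide knockdown by control fluorescence within each cell type after subtracting background. The existing evidence gives no percentage for cap cell loss, so I will measure that too.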